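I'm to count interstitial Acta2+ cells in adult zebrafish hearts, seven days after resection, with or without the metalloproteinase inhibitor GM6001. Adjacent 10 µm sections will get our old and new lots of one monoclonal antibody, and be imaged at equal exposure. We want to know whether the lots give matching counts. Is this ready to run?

Variation between fish is the obvious worry, but adjacent sections give both lots the same hearts.

I pause instead at using one marker outside the animals where it earned its meaning. Unrelated cells can share a marker, as when sorting heart-lining cells by CD31 and CD144 also collects vessel cells. In these hearts, fibroblasts activate without detectably inducing acta2, and the extra Acta2+ cells under GM6001 lack a col1a2 fibroblast reporter, so even "myofibroblast-like" would misname them.

That error matters only if my conclusion depends on what the cells are. Mine concerns two vials of antibody, and both should find an Acta2+ cell whatever its lineage. I'll stain as planned, compare the paired counts, and report how well the lots agree.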